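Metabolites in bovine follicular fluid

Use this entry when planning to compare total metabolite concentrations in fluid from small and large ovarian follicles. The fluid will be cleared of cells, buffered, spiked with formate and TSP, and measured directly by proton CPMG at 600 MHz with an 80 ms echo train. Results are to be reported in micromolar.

1. Quantify against formate, because albumin reduces the TSP signal.
2. Compare nonvolatile metabolites in a few intact samples and methanol-extracted aliquots containing a recovery standard. Protein broadens peaks and lowers plasma readings by as much as half, so losses are worth expecting and checking here.
3. If they agree within about 10%, keep the uncorrected values.
4. Otherwise, measure full widths at half maximum in Hz, since extra width predicts loss in plasma. From each resolved peak's width, subtract its matched, well-shimmed, protein-free width and the shim term (sample minus standard formate width). Multiply its concentration by (0.567 × remainder + 0.9984).
5. Compare again, because the formula may not transfer to this fluid. If the gap closes, you can write, "Corrected values agreed with extracts for the metabolites checked." Claiming that all metabolites were fully recovered would go too far.
6. Adopt the correction for each sample if it closes the gap. Use extracts or another assay for persistent disagreements and for missing or heavily overlapped peaks.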